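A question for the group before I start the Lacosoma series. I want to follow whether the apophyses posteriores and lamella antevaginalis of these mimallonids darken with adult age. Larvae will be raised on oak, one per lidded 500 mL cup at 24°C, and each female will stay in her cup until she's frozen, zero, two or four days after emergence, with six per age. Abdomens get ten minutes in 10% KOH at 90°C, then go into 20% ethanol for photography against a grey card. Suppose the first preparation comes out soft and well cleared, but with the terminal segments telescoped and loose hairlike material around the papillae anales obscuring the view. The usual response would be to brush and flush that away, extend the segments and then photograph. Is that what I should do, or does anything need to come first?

Brushing can't be undone, so let's work out what that material could be before we remove it. Your female grows up alone on oak, pupates in her case, emerges into the same lidded cup and stays there until she is frozen. The tip of her abdomen can touch leaves, silk, frass, the cup and her own body. In a wild female we might wonder about something left by a male or gathered while laying, but she has met no male and visited no other site. Loose hairs are very probably her own scales, perhaps with a little silk, and these readily survive a short KOH treatment.

Could they still matter to our question? An older female has had longer to shed scales or lay infertile eggs, so the amount might vary with age. But we are measuring the colour of the apophyses posteriores and lamella antevaginalis, and loose hairs belong to neither. Left in place, they would contaminate that measurement, and a photograph of the obscured structures would give us no usable colour reading.

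Could cleaning remove the darkening itself? Tanning and melanisation lie within the cuticle, so a soft brush and dilute ethanol won't lift them. Hot KOH can lighten cuticle, but every abdomen gets the same ten minutes at the same temperature, and delaying the brushing would do nothing to reverse it. We are comparing the colour that survives a standard preparation.

That leaves extension. The apophyses are slender rods that move with the terminal segments, and we might break them by pulling against stiff, undigested tissue. Your preparation is soft and well cleared, so the membranes should unfold easily. Telescoping is a normal resting position and gives us no reason for more KOH, which would only make this specimen's treatment different. Leaving the segments retracted would also make us look through stacked layers of cuticle, which could pass for darker pigment.

Nothing needs to come first, and I'm confident the usual handling suits this series. Brush and flush the material away, extend the segments and photograph against your grey card.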